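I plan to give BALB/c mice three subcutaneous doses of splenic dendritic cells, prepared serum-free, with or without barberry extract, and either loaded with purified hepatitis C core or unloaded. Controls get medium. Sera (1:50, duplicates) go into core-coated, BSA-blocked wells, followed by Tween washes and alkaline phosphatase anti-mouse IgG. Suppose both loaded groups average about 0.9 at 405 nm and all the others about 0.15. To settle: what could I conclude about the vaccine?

A dendritic cell taken from the spleen begins maturing during isolation and culture. While it sits with core protein, it takes up antigen, processing some and retaining some intact. It is then collected, held and injected under the skin, where many cells die and a minority reach the draining node. Those losses could weaken immunisation, but they would not create a signal confined to the loaded groups. Antigen carried by surviving cells, released by dying ones or remaining free in the inoculum could all reach B cells, so the assay cannot assign the response to presentation by the injected cells alone.

The cell also samples everything else in its medium. Had that included calf serum, it could have immunised the mice against bovine albumin, producing antibodies that bind the BSA block. Here the preparation is serum-free, and unloaded cells give the same low reading as medium, so that explanation does not hold. Antibodies to an impurity shared by the loading and coating antigen are possible, but a trace contaminant would have to account for most of a sixfold difference. With purified core, itself a good immunogen, that is unlikely.

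Finally, a cell exposed to barberry might change its cytokine output without changing the antibody response measured weeks later. A single serum dilution can also conceal modest differences in titre. An absorbance of 0.9 is within the usual reading range, however, so there is no particular reason to suspect a large hidden effect.

The supported conclusion is that the core-loaded dendritic cell preparation induces anti-core IgG in BALB/c mice, that the response requires antigen loading, and that barberry gives no evident improvement at 1:50. Serial dilutions would refine that comparison. The result does not establish cytotoxic T-cell responses or protection, particularly as core is an internal protein and is not a target of neutralising antibodies.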